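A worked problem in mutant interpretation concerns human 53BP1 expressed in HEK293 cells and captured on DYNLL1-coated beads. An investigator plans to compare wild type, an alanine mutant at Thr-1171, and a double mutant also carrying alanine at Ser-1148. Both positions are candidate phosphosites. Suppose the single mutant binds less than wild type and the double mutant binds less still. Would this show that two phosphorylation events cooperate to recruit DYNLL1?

It would not. Thr-1171 lies within one anchor, and Ser-1148 lies five residues before the other, inside the stretch DYNLL1 is predicted to hold. Their substitutions compound each other, probably by weakening the sites directly.

Add the Ser-1148 single mutant and an anchor-disabled control, then assay every construct with and without confirmed dephosphorylation. A gap remaining between treated mutant and treated wild type shows that the residue itself matters. To study neighbouring phosphosites, first try a multi-site mutant that leaves both stretches intact, and establish that it binds normally.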